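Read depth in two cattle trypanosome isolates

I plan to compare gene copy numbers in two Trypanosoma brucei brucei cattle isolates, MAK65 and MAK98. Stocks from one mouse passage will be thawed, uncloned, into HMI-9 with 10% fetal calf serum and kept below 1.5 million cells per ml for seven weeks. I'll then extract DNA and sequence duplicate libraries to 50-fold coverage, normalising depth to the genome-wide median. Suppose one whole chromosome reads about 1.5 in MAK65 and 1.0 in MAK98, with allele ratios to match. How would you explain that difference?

The obvious reading is that MAK65 carries three copies of that chromosome and MAK98 carries two. A depth of 1.5, with heterozygous alleles near one third and two thirds, is strong evidence of trisomy in most of the sequenced cells.

Whether the cattle isolate was trisomic is another matter. Seven weeks allows roughly 100–150 generations, assuming doubling every 8–12 hours, while uncloned parasites adapt to an unfamiliar medium. A trisomic variant starting at 1% would need only about a 5–7% advantage per generation to reach 90%, and one arising early in culture could also take over. Identical handling does not cancel this, since each population evolves independently, and duplicate libraries only resample the same outcome.

Sequence the uncultured mouse-passage stocks, or test them by digital PCR at several loci on that chromosome. Disomy there would point to a gain or selection during culture, whereas trisomy would show that it came earlier.

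For now, the cultured MAK65 population is trisomic, but you cannot attribute that difference to the original isolates.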